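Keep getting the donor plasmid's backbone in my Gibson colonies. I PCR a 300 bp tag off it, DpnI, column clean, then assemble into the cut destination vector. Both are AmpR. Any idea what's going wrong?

Most likely intact donor plasmid is surviving the DpnI. The column recovers it along with your tag, and supercoiled DNA transforms so much better than an assembly that picograms can take over the plate.

I'd repeat the PCR with just 0.1 to 1 ng of donor per 50 µl and 25 to 30 cycles. Add 10 to 20 units of DpnI for one to two hours at 37°C, then gel purify the 300 bp band, which separates easily from the plasmid. Leave an empty lane beside it and don't run donor on the same gel. Assemble 50 ng of vector with a fivefold molar excess of tag, about 15 ng for a 5 kb vector, for 15 to 60 minutes at 50°C.

If you already use that little template, suspect the digest itself. The enzyme may be tired, or the donor may come from a dam-negative strain such as JM110, which DpnI won't cut. Digest 200 ng of donor and run it beside uncut DNA. If it survives, try fresh enzyme or a prep from DH5α. Less likely, donor has contaminated your vector prep or a shared reagent.

The PCR itself may also be copying the backbone. With PrimeSTAR GXL, and possibly other enzymes, inward-facing primers can give the whole circle plus a second copy of the short amplicon. That product is unmethylated, so it survives DpnI, and it carries your Gibson overlaps. Look for a band of donor size plus 300 bp on a 0.7% gel. Gel purifying the tag removes it, and a short extension should disfavour it.

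To tell these apart, transform the cleaned insert alone and the cut vector alone, in the amounts the assembly delivers, plus a no-DNA control. Insert-only colonies point to donor carryover or a recircularised long product. Vector-only colonies mean uncut or reclosed destination, or contamination, which a diagnostic digest will distinguish. If the full reaction gives no more colonies than these controls, the assembly is also failing, so check for 20 to 30 bp overlaps matching the actual cut ends.

Your existing plates may still hold the right clone. Screen 16 to 24 colonies by PCR with one primer in the destination backbone and one in the tag, including donor as a negative control. If the problem persists, order the tag with its overlaps as a synthetic fragment, which is cheap at this size and removes the donor altogether.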